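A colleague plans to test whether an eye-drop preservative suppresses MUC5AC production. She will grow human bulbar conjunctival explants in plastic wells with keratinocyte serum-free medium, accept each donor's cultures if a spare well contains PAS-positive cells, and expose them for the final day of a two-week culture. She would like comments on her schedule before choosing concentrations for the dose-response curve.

The main weakness is the baseline, since there may be almost nothing left to suppress. Without any preservative, such cultures lose detectable MUC5AC mRNA and nearly all their full-size cellular MUC5AC by two weeks. They nevertheless retain PAS-positive and antibody-positive cells and go on releasing mucin. Her acceptance test would pass them, and a flat curve could then be mistaken for evidence that the preservative is harmless.

She should first blot untreated cultures. For every donor, she needs freshly dispase-isolated cells alongside day-7 and day-14 outgrowths, with reduced lysates loaded at 12 µg per lane on a 3–8% Tris-acetate gel. The quantity to record is the MUC5AC smear at about 500 kDa per microgram, as a percentage of that donor's fresh value. Lower bands cannot stand in for it.

There is no established pass mark, so that percentage should accompany every curve. I recommend postponing the dose series until the blot is read, and dropping any time point at which the untreated smear is nearly gone.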